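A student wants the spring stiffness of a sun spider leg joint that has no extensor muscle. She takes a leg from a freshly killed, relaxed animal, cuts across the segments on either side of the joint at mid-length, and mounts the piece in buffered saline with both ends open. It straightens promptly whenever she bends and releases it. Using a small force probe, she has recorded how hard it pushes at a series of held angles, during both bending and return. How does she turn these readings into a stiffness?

Start with what can push on the probe. Let θ be the bend from the resting angle, in radians. With the muscles relaxed and the joint held still, the extending torque is

T(θ) = E(θ) + P × a(θ).

Here E is elastic torque, P is internal pressure above that of the bath, and a is the volume the joint gains per radian of opening.

The second term matters when fluid is confined. A whole detached leg with a narrow coxa, or basal segment, can retain hemolymph, so bending raises P and makes the joint seem springier than its tissues are. This student's joint, however, lies between two short, open tubes. Displaced fluid passes into the bath, and at a held angle P is zero. Therefore T = E, and the ordinary spring calculation applies.

1. Subtract the probe's unloaded reading in saline from each measurement to obtain the force F.
2. Measure the distance r from the hinge to the point of contact.
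3. Calculate T = F × r × sin φ, where φ is the angle between the force and the segment. For a perpendicular probe, this is simply F × r.
4. Convert the bends to radians and plot T against θ, keeping bending and return separate because tissues dissipate some energy.
5. Fit T = kθ over the approximately straight part of each curve. With force in newtons and distance in meters, k is the stiffness in newton meters per radian. If the plot curves strongly, give local slopes at stated angles.
6. Repeat with joints from other animals to estimate variation, using the same holding time at each angle.

She can report k as the elastic stiffness of the isolated joint, together with the angle range and loading direction. Her readings need no pressure correction.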